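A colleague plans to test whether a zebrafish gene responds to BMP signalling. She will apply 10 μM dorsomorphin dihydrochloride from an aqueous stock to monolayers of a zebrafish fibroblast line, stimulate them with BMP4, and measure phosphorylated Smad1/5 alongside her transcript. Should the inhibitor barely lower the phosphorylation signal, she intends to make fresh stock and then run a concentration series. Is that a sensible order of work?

There is a case in which adjusting the dose of this drug is the wrong first move. In zebrafish embryos, the water-dissolved salt at 10 μM from late blastula gives moderate dorsalization after dechorionation. On less certain evidence, it does far less when the chorions stay on. A poor response in intact embryos calls for a repeat at the same dose with the chorions removed.

Her material, however, is a fibroblast monolayer. It comes from zebrafish, but it has no chorion to take off. Whatever explains the difference between embryos, ordinary inhibitor troubleshooting is right for these cells, and it should run as follows.

1. Set up unstimulated wells, wells with BMP4 and water, and wells with BMP4 and inhibitor. Keep cell density, serum and timing the same, and add the inhibitor before the ligand.
2. Confirm that BMP4 raises phosphorylated Smad1/5 relative to total Smad or a loading control. Without that rise, there is little for the drug to suppress.
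3. If inhibition is weak, check the calculations. The molecular weight must be that of the salt supplied, and 10 μM requires 2 μL of 10 mM stock in a final 2 mL of medium.
4. Prepare a new 10 mM stock in water, freeze aliquots at −80°C, and test it beside the old one.
5. If both stocks act weakly, run a series such as 1, 3, 10 and 20 μM, with equal vehicle volumes. Watch for rounding, detachment and cell death.
6. Measure the transcript at the lowest concentration that clearly suppresses phosphorylation in healthy cells. Dorsomorphin also inhibits other kinases, including AMPK, so excess drug makes the result harder to interpret.

Her plan is sound. She should go ahead as proposed, checking the stock first and the dose second.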